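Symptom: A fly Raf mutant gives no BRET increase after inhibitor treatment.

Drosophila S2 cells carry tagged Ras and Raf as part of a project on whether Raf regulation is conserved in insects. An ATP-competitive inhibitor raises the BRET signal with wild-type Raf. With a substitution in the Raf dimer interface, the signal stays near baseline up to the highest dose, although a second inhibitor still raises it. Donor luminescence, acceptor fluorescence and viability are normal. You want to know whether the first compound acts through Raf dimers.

Possible causes: The response may need dimers, or the mutant may simply hold less drug. Interface changes can affect the ATP pocket from a distance. In human BRAF, they can reduce affinity severalfold for one inhibitor class and spare another, so your second compound cannot vouch for the first. That knowledge rests on few inhibitors and an engineered domain, so measure the fly protein instead of borrowing a correction.

What to do:

1. Test binding before anything else. Purify both tagged fly kinase domains and set up time-resolved FRET with a europium anti-tag antibody and an ATP-site tracer. Find the tracer Kd separately for each, then compete with each inhibitor. Convert using Ki = IC50 / (1 + [tracer]/Kd). If an IC50 approaches the protein concentration, repeat with less protein, because depletion can make unequal affinities look alike.

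2. Check whether dimers really disappear. Run Raf-Raf kinase-domain BRET for both variants in S2 cells, covering all doses of both drugs.

3. Tabulate mutant-to-wild-type ratios for Ki, dimer EC50 and Ras-Raf EC50 beside the raw signal changes. If Ki has risen fivefold, extend dosing at least that far, as solubility and viability permit. The missing response may appear.

4. Judge each drug separately. If it binds less well, the flat curve is ambiguous unless you show that both proteins are saturated. Even a cellular shift much greater than the Ki shift needs confirmation of similar occupancy in cells. If the drug still produces dimers, a surviving response settles nothing. Only normal binding without dimers lets you read loss as dependence or survival as independence.

5. Seek supporting evidence. See whether a dimer-strengthening substitution raises untreated BRET, and whether potencies in the two cellular assays track across more inhibitors. Neither establishes necessity.

If no construct keeps binding while losing dimers, describe the curves and leave the mechanism open.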